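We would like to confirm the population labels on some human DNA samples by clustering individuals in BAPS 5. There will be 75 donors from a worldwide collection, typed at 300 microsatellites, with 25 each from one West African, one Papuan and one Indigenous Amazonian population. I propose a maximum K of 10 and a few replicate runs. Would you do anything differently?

Run it at K = 10 with a few replicates, just as you propose. Modest ceilings make BAPS 5 miss clusters in large, worldwide human microsatellite datasets, where you would cluster sites first and then make the individual search reach that score. Your 75 donors are a small sample from three well-separated groups of equal size, for which the ordinary settings remain right. Keep the replicate with the highest log marginal likelihood, and check its assignments against your labels.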